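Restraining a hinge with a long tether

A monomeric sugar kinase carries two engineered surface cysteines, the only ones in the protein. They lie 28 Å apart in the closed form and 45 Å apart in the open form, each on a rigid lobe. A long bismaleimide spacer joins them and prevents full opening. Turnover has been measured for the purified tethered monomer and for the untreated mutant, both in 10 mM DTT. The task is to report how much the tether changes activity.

An untreated mutant is a fair baseline only if it has not locked itself. Cysteines about 4 Å apart can do so through a disulfide that may withstand 10 mM DTT, and such pairs call for a reductant titration beside crosslinked protein. These cysteines, however, remain at least 28 Å apart, far beyond the reach of a disulfide. Ordinary reducing buffer is therefore sufficient. Divide the tethered enzyme's turnover by that of the untreated mutant, and report the ratio with its uncertainty from replicates.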